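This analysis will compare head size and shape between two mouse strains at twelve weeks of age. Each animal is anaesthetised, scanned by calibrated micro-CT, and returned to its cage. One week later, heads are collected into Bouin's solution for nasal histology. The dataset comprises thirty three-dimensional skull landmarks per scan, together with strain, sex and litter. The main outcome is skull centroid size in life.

Centroid sizes will be analysed as measured. Fixation bias arises when soft embryonic heads are imaged after processing, where Bouin's can remove roughly a quarter of linear size. Here the landmarks lie on bone in living animals, scanned a week before fixation. The embryonic divisor of 0.735 therefore has no role.

For each skull, centroid size will be calculated as the square root of the summed squared distances from the landmarks to their centroid. A mixed model will include strain and sex as fixed effects and litter as a random effect. We will report strain means and their difference with 95% confidence intervals.

Shape will be compared after Procrustes superimposition, accounting for size, sex and litter. Ten scans will be landmarked again on a separate day to estimate observer error.

Anyone extending the measurements to the fixed tissue should first compare dimensions before and after processing, because published shrinkage estimates are mixed and embryonic values cannot be assumed for ossified skulls.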